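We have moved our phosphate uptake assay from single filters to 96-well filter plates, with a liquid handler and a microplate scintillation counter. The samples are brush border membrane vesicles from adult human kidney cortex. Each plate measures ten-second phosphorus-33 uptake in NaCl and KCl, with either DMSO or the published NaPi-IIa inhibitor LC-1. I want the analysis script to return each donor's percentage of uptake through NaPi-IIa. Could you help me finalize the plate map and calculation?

Most people would first label the drop with LC-1 as NaPi-IIa. However, LC-1 also blocks the other SLC34 transporters, NaPi-IIb and NaPi-IIc, so your script would run roughly 20–40 percentage points high on human samples. The plate needs a selective NaPi-IIa inhibitor, such as BAY-767.

Give each donor 18 wells, covering vehicle, BAY-767 and LC-1 in both salts in triplicate, all at 1% DMSO. Choose concentrations from a pilot plate spanning 1 nM to 100 µM, and flag any curve still falling at that solubility limit. Confirm that uptake is linear at ten seconds on the robot.

Have the script subtract matched KCl wells from NaCl wells, yielding V for vehicle, S for BAY-767 and P for LC-1. It should return 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c combined, and 100 × P/V for non-SLC34 transport. Add a warning whenever V ≥ S ≥ P fails by more than well-to-well error.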